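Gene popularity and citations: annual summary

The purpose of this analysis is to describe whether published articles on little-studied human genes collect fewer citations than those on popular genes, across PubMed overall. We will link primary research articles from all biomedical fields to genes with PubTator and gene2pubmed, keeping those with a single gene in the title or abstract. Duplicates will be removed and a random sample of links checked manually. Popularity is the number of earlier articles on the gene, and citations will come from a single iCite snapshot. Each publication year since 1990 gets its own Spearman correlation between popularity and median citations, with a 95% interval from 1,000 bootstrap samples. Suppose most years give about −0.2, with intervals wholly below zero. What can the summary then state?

I'll start with the sign. Popularity rises with the number of earlier articles, so a negative correlation means that citations tend to fall as popularity rises. That is the opposite of a penalty for little-studied genes. Comparing within publication years also gives articles roughly equal time to collect citations.

I wonder about pooling fields, since they differ both in citation habits and in the genes they study. If little-studied genes cluster in highly cited fields, that could plausibly supply much of a correlation this modest, and the pattern within fields could differ. But the stated purpose is to describe PubMed overall, and the mix of fields is part of that population. Even a reversal within fields would leave the overall description true. It would matter for a claim that choosing an obscure gene earns citations, which isn't the question.

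Could faulty gene links produce the pattern? Ambiguous symbols will misassign some articles, but errors would need to be common and consistently tied to both popularity and citations across decades. Scattered errors would mostly weaken the correlation, and the manual check should reveal any gross problem.

I would therefore state that, among PubMed primary research articles with a single gene in the title or abstract, those on little-studied genes do not tend to collect fewer citations. In most publication years since 1990 they tend to collect somewhat more, with a weak correlation between popularity and median citations of about −0.2 and 95% intervals below zero. This describes published articles across all fields combined and makes no claim about cause.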